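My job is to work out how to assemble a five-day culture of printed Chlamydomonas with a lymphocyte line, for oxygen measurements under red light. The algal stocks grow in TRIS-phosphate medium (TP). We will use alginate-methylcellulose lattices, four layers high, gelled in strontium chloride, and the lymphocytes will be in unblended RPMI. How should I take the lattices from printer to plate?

Somewhere I have to move just-processed cells into another species' medium. Checking ingredients won't tell me whether they survive the switch, and neither will a same-day look, because losses can be delayed. If going from strontium to RPMI injures these algae, I'll underestimate the oxygen they could supply.

Printed Scenedesmus can die days after going straight from strontium into an RPMI blend. Five minutes in TP protects it, while a quick wash scarcely does. With no known mechanism, a different alga and unblended medium, I can only treat that as a lead.

I'll drain the bath, immediately immerse the lattices for five minutes in TP made with nitrate instead of ammonium, then plate them. A pilot will compare soaked, unsoaked and TP-only lattices for greening and photosynthetic yield on days one, four and seven. If the rescue carries over, soaked lattices should approach the TP controls and unsoaked ones should fall behind.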